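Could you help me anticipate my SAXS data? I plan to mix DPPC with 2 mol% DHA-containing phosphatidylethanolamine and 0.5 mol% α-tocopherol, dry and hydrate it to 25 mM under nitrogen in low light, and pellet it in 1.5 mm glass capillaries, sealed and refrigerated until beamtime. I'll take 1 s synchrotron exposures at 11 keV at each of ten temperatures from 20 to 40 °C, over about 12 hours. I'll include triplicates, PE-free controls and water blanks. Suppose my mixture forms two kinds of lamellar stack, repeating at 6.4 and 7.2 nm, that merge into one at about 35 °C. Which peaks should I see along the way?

Below 35 °C you should see two series of lamellar peaks, at q = 2πn/d. The 6.4 nm stack gives 0.98, 1.96 and, weakly, 2.95 nm⁻¹, while the 7.2 nm stack gives 0.87, 1.75 and 2.62 nm⁻¹. Near 35 °C, each pair should converge or one member should fade, leaving a single series in the ratio 1:2:3.

The pairs are separated by about 0.11 nm⁻¹ at first order and 0.22 nm⁻¹ at second, so the second order may show coexistence more clearly. The final spacing isn't fixed by your supposition, but 35 °C is near DPPC's pretransition, so I would expect a ripple phase repeating at roughly 7 nm. That would put broader peaks near 0.9 and 1.8 nm⁻¹, possibly with weak ripple reflections. Chain melting, near 41 °C, should just be beginning at your highest temperature.

Could DHA oxidation mimic the merger? That would take substantial damage, which is unlikely with nitrogen handling, sealed capillaries, one tocopherol per four DHA chains and only ten seconds of exposure. You can reasonably read these changes as thermal phase behaviour.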